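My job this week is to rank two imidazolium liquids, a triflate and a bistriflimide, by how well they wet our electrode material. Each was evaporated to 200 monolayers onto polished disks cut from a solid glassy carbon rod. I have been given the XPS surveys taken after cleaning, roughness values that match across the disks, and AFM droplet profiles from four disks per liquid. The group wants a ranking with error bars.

Contact angles describe whichever solid is there once the liquid has arrived. With a few tens of nanometers of evaporated carbon on an oxide, that solid can change, because an ionic liquid may pull the film away and expose the support. At 200 monolayers on such a film, I would need to establish that it had survived before fitting anything.

These disks were cut from solid glassy carbon, though. They are the same material all the way through, so there is no film to detach. I can use the profiles I have.

I will level the scans, pick isolated droplets clear of polishing scratches, and fit spherical caps. Each angle is twice the arctangent of cap height divided by footprint radius. The doses and roughness already match, and I will compare similar droplet sizes too.

Droplets on one disk share a preparation, so each disk contributes one mean. From those I will calculate the difference between liquids and its confidence interval. If the difference is resolved, the liquid with the lower angle is the better wetter of our glassy carbon.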